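After an hour at 65 °C, and with an inhibitor present, mouse kidney extract can still show strong native phosphatase activity. The enzyme responsible is unknown, but its signal is easily credited to an introduced reporter. A treatment intended to abolish an activity may only diminish it.

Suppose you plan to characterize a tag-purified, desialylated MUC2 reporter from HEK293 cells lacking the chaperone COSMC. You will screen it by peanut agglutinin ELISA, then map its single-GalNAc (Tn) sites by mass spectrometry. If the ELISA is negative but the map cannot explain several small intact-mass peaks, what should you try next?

This plan also counts a hampered enzyme as absent, when hampered enzymes often go on working a little.

| Role | Kidney | Mucin |
|---|---|---|
| Intended block | Heat and inhibitor | COSMC loss |
| Possible survivor | Native phosphatase | C1GALT1 synthase, perhaps folding unaided |
| Error | Expression overstated | Homogeneity overstated |

COSMC knockouts can make minor core 1 (Gal-GalNAc), detectable by mass spectrometry even when the ELISA shows none. Results across laboratories are mixed, so check whether your extra peaks sit 162.0528 Da above all-Tn forms. Repeat the peptide search with Hex1HexNAc1 (+365.1322 Da) beside HexNAc (+203.0794 Da), and seek the supporting ion at m/z 366.140. Where core 1 is unacceptable, delete C1GALT1 and analyse the new product.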